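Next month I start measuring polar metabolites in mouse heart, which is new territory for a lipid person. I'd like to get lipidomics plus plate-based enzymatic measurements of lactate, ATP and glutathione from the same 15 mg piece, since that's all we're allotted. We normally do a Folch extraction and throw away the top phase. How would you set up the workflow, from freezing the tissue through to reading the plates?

I'd powder the frozen tissue and split it between Folch and acid extraction, since acid preserves ATP and glutathione well.

- Freeze-clamp the heart with liquid nitrogen-cooled tongs within seconds, before dividing it, because ischemia rapidly raises lactate and depletes ATP. Keep anesthesia consistent and store at −80 °C.
- Pulverize under liquid nitrogen and weigh into chilled tubes without thawing. Use about 5 mg for your usual Folch with internal standards.
- Homogenize the remainder in 200 µL of ice-cold 0.5 M perchloric acid with 1 mM EDTA. Spin at 14,000 g for 10 minutes at 4 °C, saving the pellet for protein.
- Reserve 30 µL for glutathione. Neutralize the rest with potassium bicarbonate, chill, spin out the precipitate and record the volume.
- Measure ATP that day by luciferase in white plates, lactate with a fluorometric kit, and total glutathione by DTNB recycling at 412 nm. Try dilutions of 1:100, 1:10 and 1:20, respectively, with matrix-matched standards.

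If splitting proves impractical, extract everything by cold Folch, dry the top phase and redissolve it in buffer. That saves handling, but ATP recovery is less dependable. For GSSG, you'll need a separate portion treated with NEM during homogenization.

Practice on spare heart first, checking spike recovery and dilution linearity. Expect roughly 4 to 5 nmol ATP per mg wet weight; much less suggests slow freezing or thawing.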